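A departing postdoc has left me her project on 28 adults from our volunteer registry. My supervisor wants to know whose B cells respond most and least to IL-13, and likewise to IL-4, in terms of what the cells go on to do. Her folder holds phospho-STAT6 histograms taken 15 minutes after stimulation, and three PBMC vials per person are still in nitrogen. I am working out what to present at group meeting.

These histograms arise when cytokine binds its receptor and the associated kinases phosphorylate STAT6. Both full-length IL-13Rα1 and a variant missing part of its tail can support that step, but the variant works against the later response. Each volunteer has their own mixture, so matching peaks could conceal very different outcomes. Staining surface receptor won't help me, as it picks up both forms.

That means thawing cells and ranking on something they do afterward. I'll enrich untouched B cells and divide them among IL-13, IL-4 and plain medium, beginning at 20 ng/mL. A day later I'll count the fraction of viable CD19-positive cells bearing CD23. Each cytokine's result will be its gain over the medium well harvested alongside it. Her pSTAT6 values can sit beside mine to flag people who signal without following through.

I should tell the group that the donor evidence is modest and concerns IL-13. IL-4 also uses the common gamma chain receptor, so its readouts may agree better. I'll titrate it first, check that agreement directly, and rerun the highest and lowest volunteers.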